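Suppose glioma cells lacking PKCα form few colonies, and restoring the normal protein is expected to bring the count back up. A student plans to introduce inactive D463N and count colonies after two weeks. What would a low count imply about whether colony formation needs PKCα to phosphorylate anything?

Rescue requires enough protein with every necessary function intact. Failure therefore implicates catalysis only if abundance and other functions are preserved. Yet D463N and D463H, equally inactive, behave differently in cells, so inactivity cannot guarantee that preservation. Matching abundance removes one alternative, and a second substitution probes the other. We assume that normal regulation signals intact non-catalytic functions. Because outcomes vary among laboratories, check that regulation in these cells. It follows that the student should compare empty vector, wild type and both mutants at equal, near-endogenous levels, favoring the normally regulated mutant.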